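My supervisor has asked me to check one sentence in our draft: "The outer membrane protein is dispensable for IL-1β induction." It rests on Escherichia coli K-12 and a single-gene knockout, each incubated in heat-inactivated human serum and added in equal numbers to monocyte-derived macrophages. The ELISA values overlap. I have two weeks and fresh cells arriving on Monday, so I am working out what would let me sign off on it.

That sentence assumes the macrophages held comparable doses, and nobody looked. An altered outer membrane might bind more antibody, sending in enough extra knockout cells to disguise a feebler stimulus.

What I need most is a comparison at matched intracellular loads. I'll titrate each strain, opsonized and untreated, after checking growth and antibiotic killing. Each well gets a quick spin, half an hour for ingestion, and an hour of gentamicin. From washed, lysed cells I'll calculate uptake as 100 × recovered colonies / inoculum colonies, correcting for dilution. K-12 can die quickly in macrophages, so inside/outside staining is essential too. Duplicate wells left in gentamicin will provide paired IL-1β and survival readings.

If the knockout enters more readily and induces less at equal load, our sentence goes. Higher entry alone won't establish masking, because release can be independent of ingestion. I'll also compare within each serum condition, since opsonization itself may suppress IL-1β.

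Should entry, survival, and cytokine all coincide, I'll write "no detectable contribution at comparable intracellular load," which leaves room for redundant stimuli.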